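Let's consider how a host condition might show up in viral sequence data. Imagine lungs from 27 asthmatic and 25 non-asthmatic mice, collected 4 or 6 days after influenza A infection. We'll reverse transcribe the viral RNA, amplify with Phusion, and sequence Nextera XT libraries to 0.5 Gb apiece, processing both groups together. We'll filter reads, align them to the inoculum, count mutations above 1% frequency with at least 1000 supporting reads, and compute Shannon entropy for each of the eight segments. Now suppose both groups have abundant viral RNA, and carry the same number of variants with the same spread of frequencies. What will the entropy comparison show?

Shannon entropy depends only on the frequencies fed into it, so the same number of variants with the same spread of frequencies should give the same value, even if the mutations sit at different positions. What I need to check is whether the measurement could treat the groups differently.

Depth is my first thought, because deeper sequencing can reveal more rare variants. The influenza genome is about 13.6 kb, so 0.5 Gb gives roughly 37,000-fold coverage before filtering. Requiring 1000 reads to support a mutation then sets an effective threshold near 2.7%, above the nominal 1%, and higher where coverage dips. Depth therefore does affect which variants count, and a twofold difference between groups would shift that threshold twofold. But every library gets the same sequencing target, both groups are processed together, and both have abundant viral RNA. I would expect coverage to vary among mice and segments without a consistent group bias, and mapped depths would readily confirm that. The cutoff should trim the same rare variants from both groups.

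Could amplification distort the frequencies? With very few starting templates, sampling and early copying errors can masquerade as diversity. Abundant RNA makes that unlikely, and reverse transcriptase and Phusion errors at any one site should generally fall far below a threshold of a few percent. Any recurring artefacts would be shared by both groups.

I therefore expect similar entropy in asthmatic and non-asthmatic mice, with overlapping distributions and no systematic difference for any of the eight segments, assuming the variants are similarly distributed among them. Segments may differ from one another, and day 4 may differ from day 6, so I would compare like with like. The result would correctly reflect equal diversity among variants above roughly 3%, while leaving open whether the particular mutations differ.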